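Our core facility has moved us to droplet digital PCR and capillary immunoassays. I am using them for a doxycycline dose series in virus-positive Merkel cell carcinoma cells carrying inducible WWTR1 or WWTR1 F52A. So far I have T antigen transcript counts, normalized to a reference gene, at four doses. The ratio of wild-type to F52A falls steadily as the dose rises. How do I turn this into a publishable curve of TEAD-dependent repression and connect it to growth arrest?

Your ratio can fall because its denominator is climbing. F52A can increase T antigen expression even as wild-type WWTR1 reduces it, and precise droplet counting does nothing to separate those effects once you divide them. You need two curves against a neutral reference.

1. Put GFP into the same inducible vector. Run all three lines together at every dose, including zero, and set replicate numbers from pilot variance.
2. Harvest RNA near day 3, before viability declines. Measure large T protein, viability and EdU incorporation near day 6. Dissociate the dense wild-type clumps enzymatically.
3. Verify comparable expression of both WWTR1 proteins, and CCN1 induction by wild-type only. Flat CCN1 and normal growth do not establish that F52A leaves T antigen alone.
4. For each line and dose, compute L = log2(normalized copies at that dose/normalized copies without doxycycline). Treat normalized protein peak areas likewise.
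5. Plot W = L(wild-type) − L(GFP) and M = L(F52A) − L(GFP), with confidence intervals and two-sided tests. W is your repression curve. Your current plot follows the gap between the curves.
6. Read their directions. If W descends while M stays level or climbs, the data support TEAD dependence. If they descend together, suspect overexpression stress or a TEAD-independent effect. Check that protein agrees with RNA.
7. To connect this to arrest, supply large T from a constitutive promoter, alongside an RB1-binding-defective control, and confirm that its level holds after induction. With YAP1, expect partial rescue requiring RB1 binding, with clumping unchanged. You will need to establish the outcome for WWTR1, which suppresses growth more weakly.

Expect well-induced wild-type to remove about half the transcript. The F52A increase is unexplained and rests on one cell line, so let your own M curve establish its size. Neither curve shows that TEAD acts directly on viral DNA.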